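Dear student,

A method that sorts by size reports similarly sized things as one, and we name the result after whichever we expected. People purifying antibody fragments from bovine plasma meet this when bovine light chains, nearly as large as the product, leave the sizing column alongside it. One tidy peak then flatters the preparation's purity.

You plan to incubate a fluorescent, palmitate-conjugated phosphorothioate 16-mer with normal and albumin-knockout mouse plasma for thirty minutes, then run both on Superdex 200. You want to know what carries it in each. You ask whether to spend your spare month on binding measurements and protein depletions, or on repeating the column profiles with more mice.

Choose the first. Your profiles also identify by size alone, so extra mice would only repeat the ambiguity. Albumin is your expected product, and any binder of similar size is your light chain, whose cargo would be credited to albumin.

Nor need the knockout shift the signal onto lipoproteins. On limited evidence, such a conjugate stays mainly at 60–80 kDa, plausibly on histidine-rich glycoprotein, which is scarce but binds the oligonucleotide tightly even without palmitate.

Measure Kd for conjugated and unconjugated oligonucleotide against that protein, albumin, transferrin, HDL and LDL. Rank them by binding-site concentration divided by Kd, using each plasma's own concentrations. Then deplete the leading candidate and add it back. If it is the carrier, its share of the signal should leave and return with it.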